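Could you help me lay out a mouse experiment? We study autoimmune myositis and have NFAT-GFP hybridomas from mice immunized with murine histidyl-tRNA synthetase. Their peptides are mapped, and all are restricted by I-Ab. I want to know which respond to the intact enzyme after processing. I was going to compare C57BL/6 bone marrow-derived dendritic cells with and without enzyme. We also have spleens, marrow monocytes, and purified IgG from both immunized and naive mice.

Your dendritic cells need this enzyme for translation, so they contain it before you add any. If they display its peptides, a good hybridoma could be bright in both conditions and look unresponsive as a ratio. The first two steps below matter most.

1. Split unloaded presenters between an I-Ab-blocking antibody and its isotype, at 10 µg/mL each. Do likewise for presenters given immune complexes.
2. Run syngeneic monocytes beside the dendritic cells. Their weaker presentation may leave room to see an effect of added enzyme.
3. Make complexes by mixing enzyme with high-titer immune IgG for one hour, aiming for 2 and 20 µg/mL respectively in culture. These starting amounts come from human assays, so titrate while holding the ratio at 1:10.
4. Alongside complexes and unloaded cells, plate hybridoma alone, free enzyme, immune IgG alone, enzyme with naive IgG, mapped peptide and an unrelated hybridoma.
5. Feed the dendritic cells while maturing them overnight with LPS. Then combine 50,000 presenters with 50,000 hybridoma cells and read GFP the following day.
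6. Work out two differences in percent positive for every pairing. The loading effect is loaded minus unloaded. The MHC-dependent baseline is unloaded with isotype minus unloaded with blocker. Let replicate scatter and the unrelated hybridoma set your thresholds.

A loading effect that blockade removes shows recognition of processed, added enzyme. Keep hybridomas with a large MHC-dependent baseline too, and assess their loading effect on monocytes. Those that glow alone probably signal tonically. Suspect poor processing only if peptide works, baselines are quiet, and complexes that fail here stimulate another hybridoma.

Evidence for such baseline activation is sparse, and your panel may show none. If it appears, another self peptide could be responsible. Test that by partially knocking down the synthetase, checking that the presenters remain viable and still present added peptide.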